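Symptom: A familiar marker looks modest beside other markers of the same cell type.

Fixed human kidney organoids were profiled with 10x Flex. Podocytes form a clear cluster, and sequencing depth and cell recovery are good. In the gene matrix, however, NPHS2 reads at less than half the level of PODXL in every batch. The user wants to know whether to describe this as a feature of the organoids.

The telling detail is that two different genes are being compared through totals summed over probes. A gene's probe pairs, usually three, can differ in yield by more than a hundred times. If only one works, the total may be about a third of what three would give.

Diagnosis: Subset the raw probe-by-barcode matrix to real cells, pooling batches and conditions. Calculate per-probe means with zeros included, and divide each by its gene's highest mean. See whether NPHS2 relies on fewer probes than PODXL.

Action: Consider excluding probes with ratios under 0.2, using a single list across batches. Set each cell's gene value to the retained counts divided by the number of retained probes, then normalize. Repeat with thresholds of 0.1 and 0.3.

Verification: Make sure the strongest NPHS2 probe is specific to podocytes and that excluded probes reveal no rare population. Compare with the default totals, because averaging has no demonstrated accuracy advantage. A gap that disappears should not be reported as biology, and one that persists is still not an absolute abundance ratio.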